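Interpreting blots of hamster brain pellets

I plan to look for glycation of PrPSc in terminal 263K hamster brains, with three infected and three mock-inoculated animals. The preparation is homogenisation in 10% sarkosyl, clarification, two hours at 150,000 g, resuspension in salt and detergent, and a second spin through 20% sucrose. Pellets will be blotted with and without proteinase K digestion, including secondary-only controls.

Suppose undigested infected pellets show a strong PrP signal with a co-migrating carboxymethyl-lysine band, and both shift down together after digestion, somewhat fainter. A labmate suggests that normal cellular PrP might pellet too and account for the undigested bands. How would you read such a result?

For your labmate to be right, normal PrP would have to pellet in quantity. It dissolves well in 10% sarkosyl, and resuspension in detergent followed by a sucrose cushion leaves only traces, whereas terminal 263K brain is loaded with aggregated PrPSc. Your mock pellets will show how small that carryover is.

The digestion settles it. Proteinase K destroys normal PrP, but trims PrPSc from about 33–35 kDa to a resistant core of 27–30 kDa. Bands due to normal PrP would vanish, and yours persist and shift. Some fading is expected, because digestion removes some PrPSc along with the N-terminus and any modified lysines there. The matching shift of the carboxymethyl-lysine band also ties that signal to PrP, since an unrelated protein would be unlikely to co-migrate both before and after cleavage.

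With the secondary-only lanes clean, I would read the undigested bands as predominantly PrPSc, and the result as good evidence that it carries carboxymethyl-lysine, at least some of it within the protease-resistant core.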